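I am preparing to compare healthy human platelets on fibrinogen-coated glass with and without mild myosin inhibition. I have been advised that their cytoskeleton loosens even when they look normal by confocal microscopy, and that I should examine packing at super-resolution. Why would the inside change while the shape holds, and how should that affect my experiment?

The likely explanation is that shape needs less myosin activity than tight packing does. Myosin II pulls on actin and crosslinks it, and vinculin responds to tension, so partial inhibition would slacken both structures while still allowing spreading. Reduced protein recruitment could also contribute to the weaker signals.

The change itself is established. With 3 μM blebbistatin, these platelets have less actin intensity per bundle width, fainter myosin IIA clusters and broader vinculin clusters with fewer localizations. Adhesion length stays nearly constant. The same measurements detect this whichever explanation holds.

Prepare your treated cells alongside vehicle and 3 μM blebbistatin controls, and label them in a single session to keep signals comparable. Collect τSTED images with 20 nm pixels. Calculate total actin intensity on a perpendicular profile divided by bundle width, and median intensity of thresholded myosin clusters. Then collect vinculin STORM data and find cluster area and density with DBSCAN inside adhesions, initially using 17 nm and 15 points.

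Make those three group comparisons your primary endpoints, and report reduced packing as a cytoskeletal change even when the outlines match.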